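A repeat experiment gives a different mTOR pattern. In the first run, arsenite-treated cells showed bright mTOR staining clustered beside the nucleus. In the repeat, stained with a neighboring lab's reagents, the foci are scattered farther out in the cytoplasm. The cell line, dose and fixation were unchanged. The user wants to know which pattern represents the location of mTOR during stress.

Check which antibodies were used, because both patterns may be real. Cell Signaling 7C10 reveals lysosomal mTOR, while Santa Cruz sc-1549-R reveals it in stress granules, so either alone gives an incomplete map. Both are rabbit, so use parallel coverslips for each condition, untreated and stressed. Pair 7C10 with LAMP1 and sc-1549-R with TIAR. Identify foci by marker, and measure enrichment over nearby cytoplasm without comparing intensities between antibodies. Support for this selectivity is only qualitative, so verify each signal by mTOR knockdown, particularly in granules.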